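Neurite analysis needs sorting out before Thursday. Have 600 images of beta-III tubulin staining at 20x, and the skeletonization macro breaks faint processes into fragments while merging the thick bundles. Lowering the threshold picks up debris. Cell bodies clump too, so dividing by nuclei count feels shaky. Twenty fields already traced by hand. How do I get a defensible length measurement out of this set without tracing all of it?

Replace the intensity threshold with ridge detection, which favors lines over debris, and validate against your tracings.

1. Split the traced fields into ten for tuning and ten for testing, spanning conditions and densities.
2. In Fiji, subtract background (rolling ball about 50 pixels) and run Tubeness at sigmas around 1, 2 and 3 pixels, keeping the best.
3. Apply hysteresis thresholding, starting with the low cutoff at half the high one, to retain faint stretches connected to bright ones.
4. Close gaps of 2 to 3 pixels, discard small round objects, skeletonize and subtract a dilated cell body mask. Sum calibrated branch lengths with Analyze Skeleton.
5. Freeze the settings and compare with the test fields on a Bland-Altman plot. I'd accept roughly 10 to 15% error, provided the bias is similar across conditions.
6. Batch all 600 and inspect 30 random overlays blind.

Report network length per field, since bundled neurites can't be resolved at 20x. Show total nuclear area alongside as a density check, and normalize to it if density varies. Average by well, with independent cultures as your n. If treatment changes bundling, add tubulin-positive area.

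If fragmentation persists, train an ilastik pixel classifier. If that fails by Wednesday, count neurite crossings on a grid in a random subset. Length is π/4 × square grid spacing × crossings.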